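Can genetically identical samples give different answers in the same assay? Phages, the viruses of bacteria, can. Two stocks of one phage, purified and tested at equal concentration, may differ severalfold in how many strains they inhibit, depending on which bacterium last produced them. Chemical marks on the DNA are possibly responsible. More generally, biological material brings its preparation history into a test.

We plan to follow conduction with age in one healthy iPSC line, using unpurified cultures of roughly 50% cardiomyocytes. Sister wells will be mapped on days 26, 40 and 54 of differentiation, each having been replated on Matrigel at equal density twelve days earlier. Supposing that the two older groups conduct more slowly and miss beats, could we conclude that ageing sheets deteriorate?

We could not. One line at one density resembles one phage at one concentration, and again an earlier step differs. In place of different hosts, we have dissociation on days 14, 28 and 42. The phages only prompt suspicion, but it is a particular property of these cultures that replating beyond about day 20 tends to leave poorly connected islands. The reason is unknown. Sheets that never formed properly would be described as having declined.

The age at which cells are dispersed must therefore be controlled apart from the age at which they are recorded. Replate every group on the same day between 12 and 18, say day 14, and allow at least ten days before mapping. The three groups then age for 12, 26 and 40 days on their final substrate.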